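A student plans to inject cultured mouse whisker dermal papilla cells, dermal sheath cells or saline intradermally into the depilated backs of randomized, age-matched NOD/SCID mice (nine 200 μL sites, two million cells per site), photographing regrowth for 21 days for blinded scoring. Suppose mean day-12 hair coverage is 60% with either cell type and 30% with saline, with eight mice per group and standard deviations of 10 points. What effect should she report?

I first wonder whether any fibroblast-like cell would do this, since secreted factors could speed regrowth without any follicle-specific ability. That might explain much of the benefit, but it would be a mechanism for the effect, and the difference from saline would still be real. She would need a non-follicular fibroblast group only to claim that these cells are special.

I also notice that 200 μL is a large intradermal volume, and local injury can stimulate hair growth. The saline mice get the same depilation, punctures and volume, though, so these are unlikely to create a 30-point gap.

With standard deviations of 10 and eight mice per group, I get a standard error of 5 points for each difference, so the gap is six standard errors.

I would have her report that either cell type increased day-12 hair coverage by 30 percentage points over saline, from 30% to 60%, with a 95% confidence interval of roughly 19 to 41 points. The two cell types showed no detectable difference, with an interval of about 11 points either way. That supports faster regrowth after cell injection, without establishing new follicle formation or a stem-cell-specific action.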